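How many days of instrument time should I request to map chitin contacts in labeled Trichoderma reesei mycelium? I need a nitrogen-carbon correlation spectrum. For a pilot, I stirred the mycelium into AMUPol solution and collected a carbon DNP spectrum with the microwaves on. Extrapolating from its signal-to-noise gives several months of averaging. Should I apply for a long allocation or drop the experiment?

Do neither yet, because your pilot may have had no enhancement. Stirring, however prolonged, can fail to bring radical into the wall. Grind about 5 mg of mycelium for 10–15 minutes in 50 µL of fresh 10 mM AMUPol in d8-glycerol/D2O/H2O (60:30:10 by volume), then measure the microwave on/off ratio at 99–105 ppm. Averaging time falls with that ratio squared, so going from 1 to around 30 would turn months into hours. The gain is not well established across species, so base your request on the ground sample's measured sensitivity.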